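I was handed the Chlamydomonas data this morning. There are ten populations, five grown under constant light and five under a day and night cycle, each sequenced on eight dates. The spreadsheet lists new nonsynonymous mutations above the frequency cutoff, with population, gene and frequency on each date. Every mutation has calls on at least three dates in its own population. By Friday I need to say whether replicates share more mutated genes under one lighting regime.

My instinct is to pool each population's mutated genes and compare replicates by Jaccard similarity. Could pooling mislead me? It does when the lists include mutations seen on just one date. Those tend to add private genes to the union, so whichever treatment has more looks less repeatable, even after a frequency cutoff or chance correction. I would then need to compare results with and without them.

But everything here was called on at least three dates, and that holds for individual mutations within populations. Requiring two detections would return exactly the same lists. The ordinary pooled analysis is right.

I'll make one gene set per population and compute J = |A∩B|/|A∪B| for the ten pairs in each regime. My effect size is the difference between the two means. Pairs share populations, so I'll test it by reassigning whole populations, using all 252 ways of labelling five as constant light. I'll report the means, their difference and the two-sided P value. I won't claim every shared gene was selected, since hitchhikers can last too.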